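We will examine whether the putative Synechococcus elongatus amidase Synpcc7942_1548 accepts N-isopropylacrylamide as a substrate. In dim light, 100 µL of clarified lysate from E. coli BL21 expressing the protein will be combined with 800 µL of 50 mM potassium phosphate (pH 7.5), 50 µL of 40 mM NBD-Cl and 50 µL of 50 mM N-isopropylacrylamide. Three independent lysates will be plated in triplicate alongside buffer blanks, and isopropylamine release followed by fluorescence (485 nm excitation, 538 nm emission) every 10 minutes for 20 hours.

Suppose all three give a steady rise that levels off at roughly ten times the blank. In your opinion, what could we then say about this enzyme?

The interpretation depends on what else can make NBD-Cl fluorescent. It reacts with primary and secondary amines generally, and also with thiols. Clarified E. coli lysate supplies protein lysines and amino termini, free amino acids, polyamines and glutathione. Their amine adducts fluoresce in essentially the same window as the isopropylamine adduct, and buffer blanks contain none of them.

This background is likely to be large. The mixture contains 2 mM NBD-Cl and 2.5 mM substrate. As a rough estimate, lysate at 2 to 10 mg/mL protein, diluted tenfold, contributes 0.1 to 0.5 mM lysine residues before small metabolites are counted. That equals the amine released by hydrolysing about 4 to 20% of the substrate. Not every lysine is accessible, but isopropylamine is itself hindered and almost fully protonated at pH 7.5, and NBD often fluoresces more brightly on protein than in water. Lysate alone could readily give ten times the blank.

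The curve's shape does not help, since slow chemical labelling also rises and levels off as reactive groups or reagent are consumed. Three independent lysates would reproduce that background faithfully. Even genuine hydrolysis could come from a host enzyme, although that is a smaller concern than direct labelling.

Nothing could therefore be concluded about whether Synpcc7942_1548 accepts N-isopropylacrylamide. The likeliest reading is labelling of lysate components, with a similar curve expected when substrate is omitted. The experiment needs expressing and empty-vector lysates at matched protein concentration, each with and without substrate, plus isopropylamine standards in lysate. Only a signal dependent on both expression and substrate would support activity. A stronger test would incubate purified enzyme without NBD-Cl, which can also modify the enzyme, then derivatize deproteinized samples and identify NBD-isopropylamine by HPLC or LC-MS.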